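A microscopist studying secretion would naturally assume that an antibody merely marks released cargo. On living endothelial cells, however, antibody to von Willebrand factor traps that protein at its exits. Combined with an actin drug, it makes many more granules fuse with already-fused ones, probably by stalling membrane retrieval, and the drug gets the credit.

Similarly, microbiologists add unlabelled metal to follow the export of a radioactive tracer from bacteria. Near growth-inhibiting doses, this chase can slow tracer loss, possibly by inhibiting cells or diluting the tracer inside them. In both cases, a measuring reagent joins the process under study.

Consider a worked case.

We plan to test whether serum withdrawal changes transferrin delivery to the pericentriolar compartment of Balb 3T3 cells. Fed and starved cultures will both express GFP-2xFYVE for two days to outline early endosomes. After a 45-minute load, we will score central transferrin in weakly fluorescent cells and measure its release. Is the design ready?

Here the participating reagent is 2xFYVE, and what it captures is PI3P, which early endosomes require for onward delivery. Central transferrin will read low even in fed cells, so an effect of starvation could be missed.

The expressed probe behaves like a Vps34 inhibitor, scattering Rab11a and eliminating the very compartment being scored. Release nevertheless remains normal. Lowering the dose is the remedy for the metal chase, but dim cells are no dependable refuge here.

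Borrow the microscopist's remedy and label afterwards. Run fed and starved cells without probe, fix them, and stain EEA1, Rab11a and γ-tubulin. Measure the overlap of transferrin with Rab11a in confocal stacks, and base the conclusion about serum on those cultures.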